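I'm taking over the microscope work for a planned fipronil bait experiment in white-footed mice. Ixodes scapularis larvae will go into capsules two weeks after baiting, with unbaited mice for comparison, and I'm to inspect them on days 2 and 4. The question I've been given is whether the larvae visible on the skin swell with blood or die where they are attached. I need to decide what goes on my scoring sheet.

Two weeks after baiting, protection may be incomplete, and that makes me think about how these counts get used. If I subtracted day 4 from day 2 and called the difference completed meals, I would overstate efficacy. A question about completed meals would need replete larvae collected from each mouse.

My question, though, concerns the condition of larvae I can see on the skin. I can observe that directly, without inferring anything about ticks that have left. A dead larva still fixed in place is exactly what I'm supposed to record. Microscopy is the right tool, and the plan can stay as it is.

The sheet needs one row per mouse per inspection. I'll give it columns for total visible attached larvae, live flat ones, live engorging ones and those dead in place. I'll use the same criteria for baited and unbaited animals so that the groups are comparable.

I'll go ahead with both inspections and report the condition of the visible larvae on each mouse on each day.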